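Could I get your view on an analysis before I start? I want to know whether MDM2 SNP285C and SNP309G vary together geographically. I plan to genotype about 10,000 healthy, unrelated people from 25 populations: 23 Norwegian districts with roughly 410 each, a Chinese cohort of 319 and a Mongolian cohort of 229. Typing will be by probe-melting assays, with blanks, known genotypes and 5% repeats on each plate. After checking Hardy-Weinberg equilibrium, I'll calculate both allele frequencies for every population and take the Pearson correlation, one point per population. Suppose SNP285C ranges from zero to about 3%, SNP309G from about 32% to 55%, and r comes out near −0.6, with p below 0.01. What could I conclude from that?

Let me picture the scatterplot first. You have 25 points, but 23 come from one fairly homogeneous country. Those should cluster around 35% for SNP309G and roughly 2% for SNP285C. The Chinese and Mongolian cohorts should lie far away, with SNP309G around 45–55% and SNP285C at or near zero, since that allele is essentially absent from East Asia.

Could those two points make the correlation on their own? With 820 alleles per district, sampling error is roughly 1.7 percentage points for SNP309G and 0.5 for SNP285C. Suppose the districts differ only by that noise, and I add two points about 18 points higher in SNP309G with no SNP285C. A rough calculation gives r near −0.7. So your result could easily arise with no geographical relationship within Norway at all. The p-value doesn't rescue it, because it treats 25 populations as independent when you mostly have one contrast between two ancestries. Many unrelated SNP pairs would correlate in the same way.

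The sign could also mislead. SNP285C sits on the SNP309G haplotype, so among Norwegian districts any relationship might even be positive. Careful genotyping won't help, since the problem lies in which populations were sampled.

I would plot the points by ancestry, report the Norwegian correlation separately, and look at SNP285C as a fraction of SNP309G chromosomes. Bear in mind that much of the variation among districts will be sampling noise. To test a broad geographical trend, you would need many more distinct populations across Eurasia and an analysis allowing for shared ancestry.

As planned, you could conclude that the two East Asian cohorts have more SNP309G and less SNP285C than Norwegians. The correlation would not establish that the two alleles vary together geographically beyond that single contrast.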